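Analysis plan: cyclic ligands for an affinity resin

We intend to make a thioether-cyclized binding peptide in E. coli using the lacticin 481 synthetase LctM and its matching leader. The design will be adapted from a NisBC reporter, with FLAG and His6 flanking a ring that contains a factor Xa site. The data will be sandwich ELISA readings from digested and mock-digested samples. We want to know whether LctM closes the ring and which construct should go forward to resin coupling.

The epitope tag will be treated as a variable, because the synthetase receives it as part of the substrate. With ProcM, a FLAG/His6 reporter that works with NisBC yields no resistant product despite a matching leader, and substituting HA makes resistance detectable. This is not established for LctM or our core, so we will compare the tags directly. Testing only the inherited design could lead us to discard a usable enzyme or ring.

1. We will build FLAG and HA versions that share the same leader, core and His6 tag.
2. We will express both in parallel, each with and without LctM. For each tag, a variant with one ring-forming residue changed to alanine will be coexpressed with LctM as a further negative control.
3. We will split every sample between factor Xa digestion and a mock digestion, capture through His6, and detect the other tag. Cleavage separates the tags of a linear peptide, whereas a thioether across the site holds them together.
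4. We will confirm that both versions give a good undigested signal, so that poor production or detection is not mistaken for failed ring closure.
5. We will calculate percent resistance as 100 × digested signal ÷ mock-digested signal. Only resistance above the matching negative controls will count as evidence of cyclization.

If FLAG gives enzyme-dependent resistance comparable to HA, the FLAG construct will go forward to coupling. If only HA works, we will adopt HA. If neither works, we will test LctM on its natural substrate and examine our peptides by mass spectrometry for dehydration, a loss of 18 Da per site. Failure on the natural substrate will send us back to the enzyme's expression, while success there will direct the redesign toward our peptide.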